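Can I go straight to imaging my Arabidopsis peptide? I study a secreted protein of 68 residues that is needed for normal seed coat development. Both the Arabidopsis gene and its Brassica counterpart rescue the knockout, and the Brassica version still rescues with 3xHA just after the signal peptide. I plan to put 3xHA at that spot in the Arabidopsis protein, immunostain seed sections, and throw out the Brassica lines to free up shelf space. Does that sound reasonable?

Keep the Brassica lines. Proteins that substitute for each other can differ in terminal packing, charge or processing, so a tag that spares one may completely inactivate the other, even while it reaches the right compartment. Before imaging, compare rescue by your new fusion with wild type, the knockout and the untagged complement. Build versions with a shorter tag and another insertion site at the same time. If none rescues, image the working Brassica fusion, call it a surrogate, and confirm the location by fractionating tissue and blotting for untagged Arabidopsis protein.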